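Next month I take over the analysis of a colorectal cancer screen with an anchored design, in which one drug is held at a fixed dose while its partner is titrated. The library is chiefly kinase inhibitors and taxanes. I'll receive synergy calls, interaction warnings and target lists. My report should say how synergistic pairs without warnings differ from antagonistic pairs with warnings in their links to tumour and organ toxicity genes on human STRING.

A quick table of shortest paths would probably cast the warning-free synergistic pairs as the dangerous ones. For these drug classes they lie closer to toxicity genes, and to disease genes too, in most cancers. Anchored dosing changes nothing about how those distances are computed.

So I need propagation and enrichment. On edges above 400, I'll let a random walk spread from each pair's merged targets, with restart set to 0.5. I'll discard the seeds, rank the rest, and keep the genes ahead of the curve's elbow. Positive-tailed preranked enrichment on separate tumour and toxicity sets, each of 5–500 genes, gives me normalized scores to compare in both directions.

If the usual pattern appears, I can safely write, "Synergistic unflagged pairs scored higher on disease, cardiotoxicity and neurotoxicity sets, while antagonistic flagged pairs scored higher on general toxicity and liver injury." Writing "enrichment identifies the safer combinations" would overreach, when synergy or drug class could produce the same split. Dismissing the heart and nerve scores as artefacts of well-connected targets would overreach too.

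I'll report the group contrast and request measured toxicity data for those two organs.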